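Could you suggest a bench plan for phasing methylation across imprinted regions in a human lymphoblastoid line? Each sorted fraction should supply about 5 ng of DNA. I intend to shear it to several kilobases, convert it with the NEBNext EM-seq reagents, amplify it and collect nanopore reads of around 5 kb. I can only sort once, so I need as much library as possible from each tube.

The most useful change is to denature in about 67% formamide at 80 °C before deamination. With a few nanograms of long DNA, this gives more library than the standard 20% at 85 °C. The standard condition does produce a library, so you could easily accept a thin yield as the price of a small sort.

1. Shear the DNA, add an unmethylated control of similar length, and carry out end preparation and adapter ligation.
2. Perform TET2 oxidation and the bead cleanup that follows it.
3. Elute in 6.6 µL of elution buffer. This small volume leaves room for the formamide.
4. Add 13.4 µL of formamide and mix, making 20 µL.
5. Heat at 80 °C for 10 minutes, then put the tube straight on ice.
6. Without cleaning up, add the APOBEC reagents and water to 100 µL, and incubate as the kit directs. Keep the full volume, because it brings the formamide down to about 13%, which the enzyme tolerates.
7. Clean up the deaminated DNA and amplify it with a uracil-tolerant polymerase, allowing enough extension time for long products and stopping before saturation.
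8. Measure library mass and size, prepare the products for nanopore sequencing, and check the reads for near-complete conversion of the control.

The methylation values from this preparation agree well with short-read EM-seq. Such libraries also show broader CpG coverage, longer reads and fewer duplicates, with slightly less sequencing output, although denaturation may not be responsible for all of that. Gentler heating might spare long strands, or extra formamide might keep them apart, but neither explanation has been tested.

Your fractions fall within the established range of about 1–50 ng of human cell-line DNA, so prepare all of them with 67% formamide at 80 °C.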